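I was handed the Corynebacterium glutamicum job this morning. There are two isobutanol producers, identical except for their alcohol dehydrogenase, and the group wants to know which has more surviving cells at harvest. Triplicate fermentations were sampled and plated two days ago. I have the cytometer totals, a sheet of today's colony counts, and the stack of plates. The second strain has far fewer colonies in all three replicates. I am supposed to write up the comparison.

I can't call that poorer survival yet. These cells were sitting in their own isobutanol, and the second strain may simply restart later. It could even finish ahead. Matching triplicates wouldn't reveal that, because each would lag alike.

I'll bag the plates, dot today's colonies, and add dots daily until both strains show nothing new for two days running. Only then will I compare CFU per total cell, noting recovery time separately. I'm reserving five days or more, though that figure is thinly supported and comes from E. coli. My own tallies will decide.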